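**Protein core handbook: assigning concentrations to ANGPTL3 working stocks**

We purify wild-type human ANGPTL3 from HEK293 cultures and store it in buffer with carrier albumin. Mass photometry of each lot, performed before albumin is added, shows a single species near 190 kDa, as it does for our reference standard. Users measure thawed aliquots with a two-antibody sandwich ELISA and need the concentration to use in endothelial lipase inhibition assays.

1. **Use the ordinary ELISA.** Two-epitope assays overstate inhibitory ANGPTL3 when samples contain inactive monomer, as human serum appears to. Here both stock and standard are a single 190 kDa species, the trimer, so total protein represents the inhibitory form and no trimer-selective assay is needed.

2. **Run duplicate dilutions within the standard curve.** Their agreement guards against pipetting errors and saturation.

3. **Correct for dilution and divide ng/mL by 190.** This gives trimer concentration in nM, which you can use directly to prepare the inhibition series.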